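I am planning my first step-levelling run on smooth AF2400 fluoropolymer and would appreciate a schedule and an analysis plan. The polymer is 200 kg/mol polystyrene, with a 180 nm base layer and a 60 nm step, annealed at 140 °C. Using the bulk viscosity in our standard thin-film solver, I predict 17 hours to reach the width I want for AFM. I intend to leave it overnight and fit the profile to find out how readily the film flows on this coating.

Plan on about three hours. Your solver presumably assumes no slip, and although slip is much weaker in levelling than in dewetting, it will carry most of your flow.

1. Estimate the slip length b from:

   b_ideal = aN[1 + (N/Ne)²]

   b* = aNe/n

   1/b = 1/b_ideal + 1/b*

   Use monomer size a = 0.3 nm, entanglement length Ne = 517 and n = 0.45 adsorbed chains per chain cross-section. Do not substitute a textbook Ne, because n is tied to this value. You have N = 200,000/104 ≈ 1,920 monomers, giving b ≈ 330 nm. That lies on the 300–350 nm plateau reached above roughly 100 kg/mol, whose scale is set by aNe. A few tens of nanometres would be appropriate only near 10 kg/mol.

2. Rescale the schedule. The base plus half the step is h₀ = 210 nm, so the speed-up is F ≈ 1 + 3b/h₀ ≈ 5.7. Scan at about 45, 90 and 180 minutes. A no-slip fit would return a viscosity nearly six times too low.

3. Anneal an identical film on bare silicon beside your sample, continuing longer if it needs more broadening. Fit it with b = 0 to get v, the surface tension divided by viscosity. Hold v and the measured thicknesses fixed, and fit only b to the coated sample by numerically solving:

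   ∂h/∂t = −(v/3) ∂/∂x[(h³ + 3bh²) ∂³h/∂x³]

   Without this reference, even an excellent fit cannot reliably distinguish slip from low viscosity.

4. Confirm that the profiles collapse against x/t^(1/4) and that a thicker film gives the same b. The equation formally requires b to be much smaller than h, so allow for an intermediate-slip treatment raising b by up to about 30%. If collapse fails after the initial transient, consider a strong-slip model.

These constants apply to polystyrene on amorphous fluoropolymer at about 8–373 kg/mol and 120–160 °C, in slow flow. Recalibrate if you change the coating.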